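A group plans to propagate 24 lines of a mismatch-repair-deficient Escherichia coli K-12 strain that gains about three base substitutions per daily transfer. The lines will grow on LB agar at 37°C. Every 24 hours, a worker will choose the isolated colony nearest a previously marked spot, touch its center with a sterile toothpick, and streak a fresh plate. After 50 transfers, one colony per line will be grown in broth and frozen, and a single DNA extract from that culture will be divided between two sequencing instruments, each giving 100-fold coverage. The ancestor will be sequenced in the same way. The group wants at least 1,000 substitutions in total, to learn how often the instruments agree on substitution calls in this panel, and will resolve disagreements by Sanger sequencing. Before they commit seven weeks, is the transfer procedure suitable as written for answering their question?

Twenty-four lines gaining about three substitutions at each of 50 transfers should accumulate roughly 3,600 substitutions. Chance variation in that total is only about 60, and even half the expected rate, combined with the loss of a quarter of the lines, would leave about 1,350. A shortfall is therefore unlikely.

Could the picking distort what accumulates? Choosing the isolated colony nearest a prior mark removes most of the worker's preference for large colonies, and each streak ordinarily passes the line through a single cell. Selection still operates as a colony grows, so harmful mutations will be somewhat underrepresented, and cells at the center may have undergone fewer divisions than those at the edge. Those effects could matter in estimating a mutation rate per generation. Here, however, the substitutions are test material, and both instruments face the same ones however they arose. An occasional mix-up between lines would reduce the number of distinct sites, but it would show up as shared mutations, and the surplus would absorb it.

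Mixed populations bear more directly on agreement, because a variant present in only some cells might be called by one instrument and missed by the other. Mutations will arise in the final colony and broth, but only those from the first few divisions are likely to reach an appreciable frequency. Against these stand about 150 substitutions per line carried by essentially every cell, which 100-fold coverage should sample amply. Dividing one extract also prevents differences between cultures from being mistaken for differences between instruments, while the sequenced ancestor identifies variants present from the start.

Mismatch repair deficiency produces mostly transitions, so the result will say less about transversions, and Sanger sequencing of disagreements cannot expose errors that both instruments share. Neither limitation undermines a question confined to agreement within this panel.

The procedure is very likely to supply well over 1,000 substitutions, and nothing in it compromises the comparison. It is suitable as written, and the group should proceed.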